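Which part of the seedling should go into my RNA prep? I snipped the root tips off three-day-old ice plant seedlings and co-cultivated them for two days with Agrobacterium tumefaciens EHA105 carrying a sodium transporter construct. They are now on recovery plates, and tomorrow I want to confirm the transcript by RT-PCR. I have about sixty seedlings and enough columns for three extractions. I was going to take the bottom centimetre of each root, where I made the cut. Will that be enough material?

Best answer: Take the cotyledons instead. In young ice plant seedlings, EHA105 gives transient expression mainly in the cotyledons, while roots show none by GUS staining. Removing the root tip raises the share of seedlings that express, but the cut does not predict where they express. Root RNA could make a working construct look dead, and whole seedlings would probably dilute the signal. Tomorrow, cut off the cotyledons, blot them and freeze them immediately. The evidence for this pattern is limited, so check it by staining whole seedlings given an intron-containing GUS reporter.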